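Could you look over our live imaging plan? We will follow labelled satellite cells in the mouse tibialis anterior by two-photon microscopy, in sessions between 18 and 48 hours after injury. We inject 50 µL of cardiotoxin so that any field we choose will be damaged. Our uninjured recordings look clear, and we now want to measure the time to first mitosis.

What catches my eye is the 50 µL paired with such early imaging. With cardiotoxin, as with barium chloride, a larger injection kills more satellite cells and holds back division, although the muscle later recovers. You would be filming a sparse, delayed set of survivors.

Drop to 10 µL at your usual concentration, delivered along the muscle's length. Confirm that this suits your preparation by counting Pax7-positive cells in 18-hour and uninjured sections, and report cell density with your timings. If the imaged region escapes damage, adjust needle placement before adding volume.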